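After treatment with the detergents dodecyl maltoside and sarkosyl, at least some protease-resistant prions from late-disease rodent brain elute near 66 kDa bovine serum albumin (BSA) on a Superdex 200 size-exclusion column in detergent-free buffer. Yet most of their prion protein (PrP) sediments faster than a 665 kDa standard. Reading size from the column calibration would label these large multimers as dimers or tetramers.

These particles stick in the column when the running buffer lacks detergent. The likely reason they emerge near BSA is that the sample's trailing micelles release them. Micelles also produce their own light-scattering peak there, strong enough to swamp dilute protein.

1. By default, size both the load and the column peak on velocity gradients, such as 4–48% iodixanol at 200,000 × g for 1 h at 4 °C. Include 15–665 kDa standards, and match the sample's density to the top of the gradient. This gives a bound that depends on shape and density, and it can miss minor small species.

2. Inject detergent alone at the sample's concentration. Do not assign to protein any scattering peak that this blank reproduces.

3. Results differ between labs, so check your own preparation. Spin 300 μL each of load (still in detergent), late peak and buffer-matched thyroglobulin at 25,000 × g for 30 min, then assay the top half, bottom half and pellet. If both samples have more PrP in the pellet than in the top half while thyroglobulin stays up, drop the column's size label. Otherwise, write "size undetermined" until you have gradient results.

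4. To expose retention, rerun the column with your solubilization buffer (for example, 45 mM dodecyl maltoside and 80 mM sarkosyl) as the running buffer. In at least one strain, this shifts most PrP toward the void, but it does not validate the column for sizing. Resin pull-downs with and without detergent, and 300 kDa ultrafiltration, give supporting evidence only.

The mismatch holds for at least one hamster strain and one mouse strain, which elutes somewhat earlier. With less detergent in the sample, less PrP gathers near BSA, but late-eluting material still sediments fast. The effect is unproven for other matrices, detergents and prions, so take the same precautions there. Protease-resistant particles from late-disease brain are mostly large, from hundreds of kilodaltons to megadaltons depending on the lab and standards. Small oligomers can predominate after in vitro amplification or early in infection, although labs disagree about early infection. Whatever your source, assign a size only when a column-independent method supports it.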